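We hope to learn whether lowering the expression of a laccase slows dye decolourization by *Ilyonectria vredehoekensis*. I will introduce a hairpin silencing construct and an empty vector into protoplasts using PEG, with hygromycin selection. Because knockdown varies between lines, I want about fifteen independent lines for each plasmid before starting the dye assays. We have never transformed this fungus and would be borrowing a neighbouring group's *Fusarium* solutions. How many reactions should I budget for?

Make fresh solutions with 200 g/L mannitol, and budget two or three reactions per plasmid at 10 µg each. Expect around 10–40 transformants from each reaction, which leaves some room for lines that fail verification.

The number of tubes matters much less than the sugar. *Fusarium* recipes commonly use sorbitol or sucrose, and at 200 g/L these give your species few transformants or none. You could end up with too few lines to distinguish silencing from an insertion effect, or wrongly decide that the hairpin is lethal. Healthy regrowth on sucrose would be false reassurance, since this fungus regenerates best on that sugar while transforming poorly in it.

Put the mannitol in STC containing 50 mM Tris-Cl at pH 8.0 and 50 mM calcium chloride, and dissolve PEG4000 to 40% in the same buffer. Both 20% and 60% PEG lose nearly all the yield. Recover overnight in medium with 220 g/L mannitol before selecting. Leave the borrowed bottles with your neighbours, and schedule the dye assays once both sets of lines are verified.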